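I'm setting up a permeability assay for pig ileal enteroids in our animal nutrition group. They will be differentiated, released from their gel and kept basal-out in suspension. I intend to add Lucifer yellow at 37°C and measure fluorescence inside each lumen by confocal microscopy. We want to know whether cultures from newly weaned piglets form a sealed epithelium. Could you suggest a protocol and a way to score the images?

Luminal Lucifer yellow can build up behind a sealed epithelium. Differentiated, basal-out human jejunal enteroids do this in suspension at 37°C, so brightness alone cannot establish a leak. Findings vary between labs, and the human jejunal result may not carry over to pig ileum. Your first run should therefore determine which scoring rule fits your cultures.

1. Fix a portion and stain for ZO-1 or actin to confirm orientation. Omit small, round, stem-like structures with thin walls, as they reportedly have no proper barrier.
2. Try the loading condition that works for human enteroids, which is 100 µM dye in DMEM F12, gently shaken for 30 minutes at 37°C.
3. Rinse three times with medium that contains calcium and no dye. Any dye remaining outside could replenish a leaking lumen.
4. Write down what proportion are bright. Keep those at 37°C and measure their luminal signal relative to local background at 30, 60 and 90 minutes, counting from when the dye went in.
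5. Expose a second loaded portion to 2 mM EDTA for 30 minutes and compare it with the untreated portion. This step matters most, because it shows whether calcium-dependent junctions are holding the dye.
6. If many lumens are dark, leave another portion in dye and photograph it before and after EDTA. Darkness after rinsing is ambiguous, since the dye may have never entered or may have already escaped.

If untreated lumens fade, consider both leakage and bleaching. If they remain bright while the EDTA portion dims, their barrier works. That conclusion covers only the enteroids that were bright, and it does not rule out mild damage.

Adopt retention as your assay if the pig enteroids take up dye and keep it until EDTA is added. If they remain dark in the bath and fill only with EDTA, adopt exclusion.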